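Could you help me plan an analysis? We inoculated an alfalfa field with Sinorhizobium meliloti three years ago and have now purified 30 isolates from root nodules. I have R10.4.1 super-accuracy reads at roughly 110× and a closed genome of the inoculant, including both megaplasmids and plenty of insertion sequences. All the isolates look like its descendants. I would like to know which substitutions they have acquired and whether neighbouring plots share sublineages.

I would map to your inoculant and let two programs nominate the sites. In haploid precise mode, Clair3 can mistake a solid SNP for a heterozygous one and delete it. If every carrier loses it, a sublineage may vanish, however carefully you recheck the remaining sites.

First, run Clair3 with the matching model and `--include_all_ctgs --no_phasing_for_fa --haploid_precise`, and run BCFtools separately. Start both at 0.8 allele frequency, with quality cutoffs suited to their respective scores.

Next, combine all their sites and read off the bases in all 30 isolates. Demand a clear majority on each strand or record N. Never assume that an absent call means the inoculant's base.

For conflicts, repeat Clair3 without the haploid flag. Reinstate only heterozygous calls backed by BCFtools and the counts, since taking them all does more harm than good.

Leave your insertion sequences unmasked wherever reads map uniquely at ordinary depth. Apply Gubbins if recombination is evident, then build a tree per caller and leave conflicts unresolved.

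This rescue is unbenchmarked, and assemblies work better in some species. Compare both approaches with Illumina on a few isolates, and check marginal groups using polished assemblies.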